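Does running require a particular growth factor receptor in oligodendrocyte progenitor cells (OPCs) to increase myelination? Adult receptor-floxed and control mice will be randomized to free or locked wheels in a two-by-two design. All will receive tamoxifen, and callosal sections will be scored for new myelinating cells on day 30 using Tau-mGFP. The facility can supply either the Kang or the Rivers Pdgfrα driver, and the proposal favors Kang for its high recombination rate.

The genotype-by-running interaction will be estimated in two cohorts, with the mouse as the unit of analysis.

The tracing cohort will pair Tau-mGFP with Rivers Pdgfrα-CreERT2. Choosing Kang for efficiency risks making all four groups unscorable. Despite behaving specifically with Rosa26-YFP, it can produce Tau-mGFP signal across the CNS, early and late, which persists when dosing is cut to one administration. Support for this caution is narrow, so enrollment depends on finding distinct cells in day 7 and day 30 pilots, run alongside vehicle and Cre-negative controls.

The tracing outcome is the number of internode-bearing cells divided by all GFP-positive lineage cells, including labeled OPCs. We will first verify comparable OPC labeling across groups.

The confirmation cohort will carry Kang without Tau-mGFP, because recombination in about nine-tenths of OPCs can expose a requirement that recombination in half would blur. These animals will receive 0.2 mg/mL EdU in drinking water for about 24 days, starting on day 7. After checking that nearly all OPCs incorporated it, we will analyze EdU-positive, CC1-positive density. Any claim that the receptor is dispensable must hold here too.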